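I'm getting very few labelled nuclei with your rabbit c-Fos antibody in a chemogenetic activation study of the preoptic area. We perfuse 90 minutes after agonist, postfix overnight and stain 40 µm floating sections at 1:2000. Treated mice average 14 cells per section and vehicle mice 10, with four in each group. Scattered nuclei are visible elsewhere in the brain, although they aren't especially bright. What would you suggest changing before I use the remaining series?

My best bet is that the staining is too weak, since even the nuclei elsewhere are dim. Your 90-minute interval and overnight postfix are reasonable, so I'd optimise on a few spare sections before committing the remaining series.

Try the primary at 1:500, 1:1000 and 1:2000 for 48 to 72 hours at 4 °C, with agitation, in 0.3% Triton X-100 and 3 to 5% normal serum. Follow with fresh secondary at 1:500 for two hours. Include a no-primary control and, most usefully, a known positive, such as the paraventricular nucleus from a restraint-stressed mouse. If the signal stays dim, try 10 mM citrate at pH 6 and 80 °C for 20 to 30 minutes, then tyramide amplification or ABC with nickel DAB. If the positive control still fails, compare another c-Fos antibody and send us the lot number.

If the control is bright but the preoptic area stays sparse, look at targeting next. Co-stain for the receptor's tag or reporter and score the percentage of expressing cells with Fos at matched levels, because total counts can hide a strong response in a small population. Few expressing cells would point to injection placement or recombination. As it stands, 14 versus 10 with four mice per group can't tell you much either way.

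Good expression with little Fos would point to the agonist or the receptor. For hM3Dq, check the dose and try a fresh preparation, typically 1 to 3 mg/kg CNO or 0.1 mg/kg deschloroclozapine. If yours is Gs-coupled, Fos may rise little despite real signalling, and phospho-CREB at 15 to 30 minutes in new animals is a better test. Slice recording is the fallback for either.

Meanwhile, keep the remaining series in cryoprotectant at −20 °C, then stain both groups together and count blind. In any new mice, record body temperature after dosing, since activating some preoptic populations lowers it markedly and gives you an independent check.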